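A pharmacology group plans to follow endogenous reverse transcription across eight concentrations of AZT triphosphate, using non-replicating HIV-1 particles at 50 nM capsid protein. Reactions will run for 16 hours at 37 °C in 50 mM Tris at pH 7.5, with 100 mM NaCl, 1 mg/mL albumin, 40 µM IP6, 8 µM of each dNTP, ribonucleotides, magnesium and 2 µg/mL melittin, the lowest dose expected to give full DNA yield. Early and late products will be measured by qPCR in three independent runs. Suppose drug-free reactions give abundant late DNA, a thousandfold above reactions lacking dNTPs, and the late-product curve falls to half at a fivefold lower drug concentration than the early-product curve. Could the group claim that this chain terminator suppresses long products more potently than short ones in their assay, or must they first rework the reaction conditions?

My qPCR counts any template spanning the primer sites, whether or not it was made during the reaction, so I first wonder about carried-over plasmid. That would appear without dNTPs too, and late DNA is a thousandfold above that control. Plasmid is therefore negligible for both amplicons.

Early DNA made inside particles before the experiment is a separate possibility, because it would put a drug-resistant floor under the early curve alone. But assuming simple hyperbolic inhibition, that floor would need to be about 40% of the drug-free signal to shift the halfway point fivefold. Such abundant new synthesis makes this unlikely, and it would be obvious in the existing controls.

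Could AZT triphosphate be inhibiting the PCR itself? It would be diluted into a large excess of dTTP, and Taq discriminates against it. Both targets are also normally measured as short amplicons, so I see no good route to a selective loss of late signal.

Next I consider whether damaged cores could mimic termination, since late synthesis depends on capsid stability. Melittin is at a low dose, IP6 is present to stabilise the capsid, and the abundant late DNA shows that the system works. These conditions are also identical across drug concentrations. The dNTP level, possible ATP-dependent excision of AZT and the long incubation can all affect apparent potency, but they are properties of the assay to which the claim is confined.

Finally, I ask whether the result makes mechanistic sense. Every thymidine incorporation is a chance to terminate, and a late product must survive many more of them than an early one. I would therefore expect its curve to fall at a lower concentration, without any change in the enzyme's affinity for the drug. The shift need not equal the length ratio.

I am confident that the group can make the claim without reworking the conditions, reporting about fivefold greater potency against late products in this assay, with the uncertainty from their three runs.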